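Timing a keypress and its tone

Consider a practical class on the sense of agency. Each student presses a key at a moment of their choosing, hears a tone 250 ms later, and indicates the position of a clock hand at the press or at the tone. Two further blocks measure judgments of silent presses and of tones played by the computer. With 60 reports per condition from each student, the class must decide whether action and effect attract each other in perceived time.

Baseline-corrected means cannot decide this question. Reporting the wrong event on just 4% of trials moves each mean inward by about 0.04 × 250 = 10 ms, imitating perceptual binding.

Work instead with each student's untrimmed reports, measured from the press. Build normal densities fA and fO from the baselines, adding 250 ms for the tone. Fit (1 − p)fA + p·fO to press judgments and the reverse to tone judgments, with one error probability p. Before calling any shift perceptual, compare this mixture's AIC with those of a baseline-only model and of causal-inference models, in which apparently related events are integrated.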